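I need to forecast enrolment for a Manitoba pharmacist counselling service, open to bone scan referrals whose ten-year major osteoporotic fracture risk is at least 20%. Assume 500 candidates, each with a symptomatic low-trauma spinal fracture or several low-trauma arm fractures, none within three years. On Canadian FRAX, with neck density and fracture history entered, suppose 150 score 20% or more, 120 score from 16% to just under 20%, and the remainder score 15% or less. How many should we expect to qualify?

Expect about 270, although the raw scores suggest 150. In Manitoba's referred patients, an old clinical vertebral fracture or at least two old fractures leaves major osteoporotic risk about 30% above the Canadian FRAX estimate. Entering density and prior fracture does not close that gap, probably because the fracture question ignores where and how often bones broke.

Confirm that the arm fractures were clinically diagnosed and that the count excludes the hands. Then multiply each candidate's major fracture probability by 1.3 before testing eligibility. For someone with both a spinal fracture and multiple fractures, try the factor once and check calibration in that subgroup.

The adjusted score reaches 20% when the raw score reaches 20 ÷ 1.3, or about 15.4%. Your middle band becomes roughly 21% to 26%, so all 120 qualify. The bottom band reaches at most 19.5% and stays out on your numerical rule. Notice that the factor applies to probabilities, and multiplying the headcount of 150 would still leave you short.

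Plan for 270 places.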